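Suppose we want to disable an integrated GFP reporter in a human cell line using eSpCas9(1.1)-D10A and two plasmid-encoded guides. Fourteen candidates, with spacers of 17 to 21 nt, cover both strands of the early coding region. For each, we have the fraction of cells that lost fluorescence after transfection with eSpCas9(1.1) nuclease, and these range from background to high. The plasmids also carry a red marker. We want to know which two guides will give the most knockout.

Measure the pairs directly with the intended nickase, admitting guides regardless of nuclease score or spacer length. This follows from how a cell comes to lose fluorescence.

With the nuclease, one guide must support cutting by both HNH and RuvC. A low score could reflect poor binding or failure of either cut, and it cannot tell us which. With D10A, two guides each direct an HNH cut, on opposite strands. The RuvC requirement has disappeared, and a dependence on the partner has appeared. Which change explains rescue is unsettled, but the nuclease score captures neither. A poor cutter can therefore belong to the best pair.

Could we rank single guides with the nickase instead? Isolated nicks are mostly repaired faithfully, so good and bad guides would both give little knockout. The smallest informative unit is the pair.

Geometry then defines the candidates. Take all opposite-strand, PAM-out pairs within roughly 100 bp, giving each guide several partners where possible. Transfect them with eSpCas9(1.1)-D10A in three independent replicates at constant total DNA, alongside single-guide and non-targeting controls.

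Next, let T be the red fraction around day 3, K the GFP-negative fraction around day 10, and B the negative fraction in the non-targeting control. If a pair knocks out a fraction E of the cells receiving it, and background is small, then K ≈ B + T × E. Each well's score is thus E = (K − B) / T.

Rank by E, judging ties from replicate variation. Because E belongs to a pair, discard a guide only when all its pairs are clearly outperformed. Repeat the leaders, sequence across both nicks for the expected deletions, and choose the best reproducible pair, breaking ties by predicted off-targets. If all are weak, try ordinary or Sniper D10A before redesigning.

This argument makes rescue possible without guaranteeing it. Evidence is limited to a few targets, so your screen must establish how much any guide gains.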